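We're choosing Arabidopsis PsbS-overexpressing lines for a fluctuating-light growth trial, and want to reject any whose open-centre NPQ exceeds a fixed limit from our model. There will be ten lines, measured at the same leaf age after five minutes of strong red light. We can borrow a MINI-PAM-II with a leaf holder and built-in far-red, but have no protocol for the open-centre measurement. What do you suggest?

A fixed limit demands an accurate absolute value, and yours will come from a modest decline between two readings, with an additional device operating during the second. Should that device affect the meter as well as the specimen, even slightly, it can cancel a good share of the decline while leaving the replicates in excellent agreement.

You'll need far-red to reopen the centres, and the built-in source can make the measuring light brighter. Fo′ would be raised against Fo, masking open-centre NPQ, and lines that ought to fail could pass.

When the instrument arrives, fix your settings and toggle far-red over an inert fluorescent standard. Don't use a leaf, which really responds to it. Keep the on/off ratio as your divisor for every reading under far-red. For each plant, take dark-adapted Fo and Fm, illuminate, and read Fo′ during ten seconds of far-red. Apply the divisor, subtract the photosystem I signal throughout, and compute (Fo/Fo′ − 1) × Fm/Fo.

Before accepting a line, follow five minutes of recovery with a pulse every 30 seconds, centres reopened, and fit Fm/F′ − 1 against Fm/Fm′ − 1 for individual leaves. The slope gives a second estimate of the open-to-closed ratio. If it clearly exceeds your direct one, recheck the far-red correction before passing that line.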